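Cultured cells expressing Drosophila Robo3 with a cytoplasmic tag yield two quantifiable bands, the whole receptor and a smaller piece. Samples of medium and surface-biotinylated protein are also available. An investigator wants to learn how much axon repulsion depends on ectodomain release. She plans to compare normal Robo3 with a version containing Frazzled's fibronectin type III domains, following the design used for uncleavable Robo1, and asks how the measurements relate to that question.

Each cut converts an intact receptor into a tagged fragment and a free ectodomain. With intact signal I and fragment signal F, the cleaved fraction is therefore C = F/(F + I).

Repulsion also depends on surface availability, S = biotinylated receptor/input. RPTP69d raises this without detectably altering cleavage, giving a separate quantity, G = S with RPTP69d/S without it.

It follows that a mutant isolates shedding only if C falls while G and binding are preserved. In culture, the Frazzled version of Robo3 does the reverse: cleavage persists, RPTP69d binding becomes undetectable, and G is about one. Weak repulsion would thus be misleading.

To lower C, first locate Robo3's own cut, using mass spectrometry or deglycosylated fragments and truncation standards. To preserve G, make only small changes there. At equal expression, accept candidates with reduced C, less released ectodomain, wild-type G, and retained co-immunoprecipitation with RPTP69d and Slit. Finally, remeasure C in fly neural tissue.

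The evidence is limited to one chimera in cells, so whether any mutant satisfies all these conditions must be tested.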